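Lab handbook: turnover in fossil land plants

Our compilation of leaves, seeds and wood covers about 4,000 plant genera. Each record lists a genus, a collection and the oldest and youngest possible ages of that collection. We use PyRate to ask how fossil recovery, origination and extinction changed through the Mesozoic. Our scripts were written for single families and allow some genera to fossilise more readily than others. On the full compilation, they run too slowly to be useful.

Thousands of genera call for Gibbs sampling of origination and extinction times, but these scripts still contain -mG, the option for Gamma-distributed preservation differences among lineages. That combination can converge falsely. Every replicate looks settled, yet their preservation rates differ greatly, probably because the chains mix poorly. The problem is known from some large marine datasets, and its frequency in plants is unknown.

1. Include records older and younger than the Mesozoic, to limit edge effects.
2. Make ten age-randomised replicates. Draw one age per collection, because fossils found together share an age.
3. Select the preservation model with -PPmodeltest. Put any rate shifts at stage boundaries, or series boundaries for very long records. Set -pP 1.5 0 so that the data inform the prior's rate. This gamma prior is separate from -mG.
4. **Remove -mG before running Gibbs sampling.** Without it, expect estimates almost identical to those from the default Metropolis-Hastings sampler. Begin with 10 million iterations and 10% burn-in, and extend until every effective sample size (ESS) exceeds 200.
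5. **Overlay the replicates' preservation rates bin by bin before pooling.** Flat traces and high ESS describe only where a chain has been, and pooling would pass off stuck chains as dating uncertainty. If the curves differ widely, run independent chains on identical ages. Continued disagreement points to nonconvergence.
6. Run both samplers on a manageable plant group. Their rates and times should follow the one-to-one line, which checks the computation.
7. Extract each replicate's mean origination and extinction times with -ginput and analyse them in LiteRate, because Gibbs sampling coarsens diversification rates. Start at 200 million iterations, check convergence and pool after burn-in.
8. Report that the model ignores preservation differences among genera, since sampler agreement does not make them harmless. Where they matter, try -mG with Metropolis-Hastings on subsets. Retain it under Gibbs sampling only if long independent runs agree.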